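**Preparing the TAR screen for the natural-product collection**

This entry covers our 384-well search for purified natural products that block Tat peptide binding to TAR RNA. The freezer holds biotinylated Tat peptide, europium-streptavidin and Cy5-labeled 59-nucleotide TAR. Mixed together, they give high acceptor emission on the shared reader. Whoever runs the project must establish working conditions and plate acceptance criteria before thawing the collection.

1. **Obtain FLAG reagents before using the freezer stocks.** Order the Tat binding motif with a few native flanking residues and an N-terminal FLAG, europium anti-FLAG, and 31-nucleotide 5′-Cy5 TAR. Expect only five to ten times background, but a displaceable signal. Streptavidin on either partner can mask inhibitors beneath bright nonspecific signal, and full-length TAR can depend less on its bulge.

2. **Obtain the controls at the same time.** You need bulgeless RNA with and without Cy5, arginine-substituted peptide with and without tag, and unlabeled wild-type partners. These distinguish site recognition from general sticking.

3. **Select the format by signal loss.** Compute R = emission at 665 nm / emission at 615 nm. Each labeled mutant must move R toward the no-peptide level, although bulgeless RNA may not reach it. Unlabeled wild types must compete, and unlabeled mutants must not. Change the tag or RNA length after a failure. This step matters most, because a signal that ignores competitor will probably ignore our compounds.

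4. **Set concentrations in two rounds.** Cross-titrate peptide and RNA from around 50 nM each, then antibody from around 2.5 nM. Antibody needs its own series because an excess weakens the signal.

5. **Keep timing fixed so that plates are comparable.** Incubate compounds with both partners for 30 minutes, add antibody, and read after 30 more.

6. **Accept plates with Z′ above 0.5.** Use Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| on uninhibited and competitor wells, since peptide omission does not test inhibition.

7. **Confirm hits independently, because very few hold up.** Run gel shifts, Tat-dependent and Tat-independent cellular reporters, and viability tests. Much greater potency in cells suggests another target.

These reagent preferences come from one binding pair in one buffer. Streptavidin is permitted under any conditions where it passes step 3.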